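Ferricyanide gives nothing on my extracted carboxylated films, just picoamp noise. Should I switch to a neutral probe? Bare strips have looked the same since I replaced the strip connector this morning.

No, check the new connector first. Bare strips should give microamps in millimolar ferricyanide, so picoamp noise on those too points to an open circuit, most likely at the working electrode.

Run the potentiostat's dummy cell, or put a 10 kΩ resistor between the working lead and the joined reference and counter leads. You should get 10 µA at 0.1 V. If that fails, check the cable, channel and current range.

If it passes, unplug the connector from the instrument, insert a bare strip and test continuity from each electrode to its lead. Look for a strip that is upside down or not fully seated, contacts that don't suit its thickness or pad spacing, a different pinout or a bad solder joint. Refitting the old connector or clipping directly to the pads should get you measuring meanwhile. Make sure the drop covers all three electrodes.

Once a bare strip gives normal peaks in 5 mM ferricyanide with 0.1 M KCl, retest your films, which may be fine. Carboxylates do repel ferricyanide at neutral pH, but keep it if the peak is measurable, since rebinding only shows with a probe that the extracted film still hinders. If they block it completely, try 1 mM ferrocenemethanol, checking that rebinding lowers its peak more than on a non-imprinted film. If that is blocked too, extract for longer or grow a thinner film.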